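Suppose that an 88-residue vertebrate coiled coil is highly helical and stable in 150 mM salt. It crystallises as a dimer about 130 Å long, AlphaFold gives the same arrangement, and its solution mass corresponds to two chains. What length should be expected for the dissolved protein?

The evidence consists of concurring results that a single error might survive. Such results add little to one another. In cell biology, several cargoes released from one kind of tether could all suggest slow transport when it is only their release that is slow.

Here, prediction and crystallisation may pick the same wrong packing, probably from several of similar energy, while mass is indifferent to packing. The figure of 130 Å could thus be a twofold overestimate.

The length remains open, since the chains may fold back into a four-helix dimer. Measure it by size-exclusion-coupled small-angle X-ray scattering, together with the cross-sectional radius, at a concentration where one species dominates. Accept the extended form if these are near 130 Å and 8–9 Å. If they are near 65 Å and 10–14 Å, build a hairpin model and fit it to the complete curve.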